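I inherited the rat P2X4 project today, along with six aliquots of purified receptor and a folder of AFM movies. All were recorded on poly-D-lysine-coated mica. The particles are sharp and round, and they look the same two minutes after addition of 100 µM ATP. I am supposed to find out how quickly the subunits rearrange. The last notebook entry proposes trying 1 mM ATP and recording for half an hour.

That plan might give me lobes, but I could be timing the effect of the coating. Polylysine may pin the subunits or sequester ATP, stretching seconds into minutes. I should loosen the attachment before touching the dose.

I'll soak freshly cleaved, uncoated mica in 1 M KCl with 10 mM Tris-HCl, pH 8.0, for 30 minutes at room temperature. Then I'll rinse into calcium-free buffer (25 mM Tris-HCl, pH 7.4, 137 mM NaCl, 2.7 mM KCl), adsorb receptor for about 30 minutes and rinse gently. After adding 200 µM caged ATP in the dark, I'll take a baseline and deliver a calibrated flash while scanning at two frames per second.

The particles will wander, and I can accept that. Finding them in each frame, aligning them and averaging about ten per time point should restore detail. I won't select for lobes or force symmetry.

I also need UV-only and washout controls. The coating's role isn't firmly isolated, so I'll try both surfaces with identical pH and ATP delivery.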